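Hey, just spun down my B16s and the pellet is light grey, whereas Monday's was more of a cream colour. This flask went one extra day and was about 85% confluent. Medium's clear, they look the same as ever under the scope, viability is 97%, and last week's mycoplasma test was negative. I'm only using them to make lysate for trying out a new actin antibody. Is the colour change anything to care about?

No, that's normal, so go ahead and make your lysate. B16 cells make more melanin as they get denser and spend longer in the same medium, and an extra day is quite enough to take a pellet from cream to light grey. It won't matter for testing an actin antibody.

Lyse as usual, for example in cold RIPA with protease inhibitors for 20 to 30 minutes on ice, then spin at about 14,000 g for 10 to 15 minutes at 4 °C. Most of the pigment will come down with the debris, so take the supernatant and leave the dark bit behind. Melanin can nudge a colorimetric protein assay upwards, but at light grey that's unlikely to be noticeable.

Around 10 µg of protein per lane is plenty, and you should see a band at about 42 kDa. Actin is abundant enough to saturate easily, so running 2, 5 and 10 µg side by side will tell you more about the new antibody than one heavy lane. If you have an old actin antibody that you trust, use it on a duplicate strip for comparison.

Should you ever want paler pellets, just split a day earlier or feed the cells the day before harvesting.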